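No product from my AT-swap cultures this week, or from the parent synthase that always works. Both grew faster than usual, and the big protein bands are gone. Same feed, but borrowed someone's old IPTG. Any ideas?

The borrowed IPTG is my bet. Faster growth and missing bands in both strains suggest they were never induced.

1. The stock may be degraded or more dilute than you assumed. Make fresh 1 M IPTG, filter it and freeze aliquots at −20 °C. Split a parent culture into fresh, borrowed and no IPTG, then run a gel after overnight expression. Bands with only the fresh stock settle it.

2. If neither stock works, suspect plasmid loss or a contaminant taking over. Retransform verified plasmids into cells from your frozen expression stock, using fresh antibiotics.

Restart the swaps from fresh colonies alongside that test, since inducing this week's stationary cultures is unlikely to rescue them.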